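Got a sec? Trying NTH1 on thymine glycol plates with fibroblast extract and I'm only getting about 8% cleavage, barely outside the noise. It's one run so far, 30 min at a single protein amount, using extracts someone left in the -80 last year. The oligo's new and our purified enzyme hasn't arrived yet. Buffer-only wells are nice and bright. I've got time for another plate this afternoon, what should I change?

I'd change the protein amount and incubation time first, as 30 minutes may be too short for endogenous NTH1. The old extract is the next suspect. Run these in duplicate:

1. Try 0.5, 1.5, 5 and 15 µg for 30 and 120 minutes at 37°C, with EDTA and fresh 1 mM DTT.
2. Include 1 µg/ml herring sperm DNA (or 0.5 µg poly(dI-dC) per well) throughout, since DNA-binding proteins can mask the substrate as you add more extract. Repeat 5 µg without it to see whether that matters for NTH1.
3. Borrow E. coli endonuclease III as a positive control, plus fresher extract if possible.
4. Keep the buffer blanks, and test extract on lesion-free oligo to catch nucleases.

If cleavage rises with protein and time, work in the linear range. If competitor helps, keep it. If only endonuclease III cuts, make fresh extract, and if that enzyme fails too, check oligo annealing and the denaturing wash.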